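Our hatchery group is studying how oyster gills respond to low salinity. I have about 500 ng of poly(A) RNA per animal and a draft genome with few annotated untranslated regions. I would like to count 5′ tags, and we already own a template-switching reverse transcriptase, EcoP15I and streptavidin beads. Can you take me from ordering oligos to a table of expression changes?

Your most important decision comes at ordering: both reverse-transcription oligos should have 5′ biotin-TEG. It is tempting to modify just the template-switching oligo (TSO), but an unblocked oligo-dT primer can contribute spurious molecules containing its sequence. Biotin-TEG makes these less common.

It also brings poly(A)-end pieces onto the beads. Having no TSO handle, those should be outcompeted in the last PCR. This reasoning fails if the oligos share a handle or if beads are your only selection.

1. Design the primer with 5′ biotin-TEG, then an EcoP15I site, then 20 bases of oligo-dT. Design the TSO with 5′ biotin-TEG, a handle of its own and an EcoP15I site.
2. Copy 100 ng or more of gill poly(A) RNA using each oligo at about 1.2 µM, and hydrolyze the RNA afterward.
3. Generate double-stranded cDNA in about three PCR cycles, again with biotin-TEG on both primers.
4. Cleave with EcoP15I, bind to streptavidin and ligate an adaptor bearing a degenerate two-base 5′ overhang.
5. Amplify between the adaptor and TSO handle for about twelve cycles. Excise the gel band corresponding to both adaptors plus roughly 25 bases.
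6. Read from the ligated adaptor's side, which avoids identical opening bases.
7. Start with a small run and determine what fraction of unfiltered reads contain the primer in either orientation. The suppression is thinly documented and its size is unknown. If you alter the enzyme or design, test plain and modified primers on one oyster's RNA.
8. Stretch your draft gene boundaries to include the tag peaks, stopping short of neighbors on the same strand. Otherwise many real tags will go unassigned.
9. Divide each gene's count by total mapped tags and multiply by one million. Do not adjust for length.
10. Confirm several salinity responses by qRT-PCR. Rely on ratios between treatments more than absolute levels, and allow for roughly threefold distortion near internal EcoP15I sites.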